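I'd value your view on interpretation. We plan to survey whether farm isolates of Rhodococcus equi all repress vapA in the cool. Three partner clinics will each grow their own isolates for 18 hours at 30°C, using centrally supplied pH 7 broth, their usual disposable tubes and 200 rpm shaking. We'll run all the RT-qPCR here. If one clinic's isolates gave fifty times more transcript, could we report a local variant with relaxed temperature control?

In that design, the origin of each isolate travels with a locally purchased supply. Supposedly equivalent goods vary in ways that their makers never test, so results can sort by purchase while appearing to sort by biology. Stem cell workers meet this when a change of supplier for one additive brings chromosome errors in rat cells, possibly from contaminants, despite an unchanged purity grade.

You've standardised the broth and the assay, but each clinic chooses its own tubes. An inducing batch at one site would lift its isolates together, and you could report ordinary bacteria as a regional variant.

Fiftyfold is within reach of the vessel alone. Certain plastics raise vapA mRNA around seventyfold over glass at 30°C, by an unknown mechanism. A common catalogue number won't protect you, because lots of a single product behave differently.

Send every clinic 16 mm glass tubes, and state that starters must use them too. Ask for three independent 3 ml cultures per isolate, loosely capped and started at OD600 0.1, with matched 37°C controls. Any clinic wanting plastic should first show that its lot matches glass at 30°C. Pursue a variant only if its high baseline persists in glass.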